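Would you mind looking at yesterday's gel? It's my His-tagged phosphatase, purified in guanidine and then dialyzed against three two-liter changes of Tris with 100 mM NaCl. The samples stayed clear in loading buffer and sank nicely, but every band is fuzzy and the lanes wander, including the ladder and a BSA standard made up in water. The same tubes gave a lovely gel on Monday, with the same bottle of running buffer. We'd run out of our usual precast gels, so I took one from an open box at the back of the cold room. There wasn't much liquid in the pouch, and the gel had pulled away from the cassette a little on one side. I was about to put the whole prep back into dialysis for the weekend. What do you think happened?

It sounds as though the gel had dried out, so I wouldn't put the prep back into dialysis. A shrunken gel that has lifted from its cassette lets current and sample leak along the gap, giving fuzzy bands and wandering lanes. An old gel may also have hydrolyzed, which blurs bands further.

Leftover guanidine doesn't fit. It tends to precipitate with SDS, whereas your samples stayed clear, the same tubes ran well on Monday, and even the ladder and BSA suffered.

Here is what I'd do:

1. Get a sealed, in-date gel that matches your running buffer, or cast one. Check that it sits flush against both plates, and remove any bottom tape.
2. Rinse the wells, fill the tank with fresh buffer, and watch for a few minutes to make sure the inner chamber holds its level.
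3. Run the ladder, BSA and 1–2 µg of your phosphatase at Monday's settings. You should have your answer in a couple of hours.

If every lane is still poor, try another tank and check the gasket and electrode wires, since a leak or uneven contact is the next suspect.

Meanwhile, keep the protein at 4 °C, or however you normally store it, as another weekend in the bag only risks losses. Check the rest of that open box and discard any gels with dry pouches.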